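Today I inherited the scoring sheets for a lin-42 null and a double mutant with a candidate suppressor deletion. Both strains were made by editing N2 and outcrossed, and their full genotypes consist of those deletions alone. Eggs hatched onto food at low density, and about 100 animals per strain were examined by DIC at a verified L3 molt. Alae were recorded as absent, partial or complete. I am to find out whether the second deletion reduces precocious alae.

Before crediting a gene with suppressing lin-42, I want to know what else the worms carry. Some integrated multicopy hypodermal reporters, notably scm::gfp and mlt-10::gfp, can remove most early alae on their own, although an elt-5 mCherry reporter seems not to. That is only established for one null allele, but it would make me test any marker before comparing marked and unmarked strains.

These genotypes contain just the deletions, and the ridges were seen by DIC. There is no array to interfere, and the single mutant already supplies the right baseline. Feeding and staging were matched too. I can analyze the sheets as they stand, with no extra crosses.

I'll make two tables of genotype against outcome, one for any alae versus none and one for complete alae versus everything else. Each gets Fisher's exact test, and I'll report the fractions with confidence intervals. These sample sizes give about ten percentage points of uncertainty either way at worst. If the double mutant is clearly lower, I'll report that the deletion suppresses precocious alae.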